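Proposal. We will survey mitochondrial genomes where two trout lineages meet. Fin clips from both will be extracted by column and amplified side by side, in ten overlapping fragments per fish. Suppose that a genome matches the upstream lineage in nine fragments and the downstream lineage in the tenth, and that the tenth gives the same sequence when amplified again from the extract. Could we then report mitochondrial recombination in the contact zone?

Review. The claim concerns a junction between pieces that are produced separately and joined only in software. Any such junction can be created by combining material from two sources. Confirming the piece on one side leaves the other side's source unknown, even when that side is much larger.

The proposed result is exactly what would appear if a downstream fish were credited with nine fragments from an upstream one. The repeat would succeed, and the authors would report both a false recombinant and the wrong main lineage. This trap is known in human mitochondrial assemblies. For trout it is a suspicion to test, particularly if the switch coincides with fragment boundaries.

The conclusion would therefore not follow. The tenth fragment might be the only one from the named fish, and both sides need retesting from its original extract. Please sequence that fragment afresh through its overlaps, and re-amplify at least one of the nine at sites distinguishing the lineages, preferably all nine if DNA allows. Stored amplicons must not be used. If the majority now reads as downstream, resequence the whole genome. If both lineages persist, investigate contamination and nuclear copies before proposing recombination.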